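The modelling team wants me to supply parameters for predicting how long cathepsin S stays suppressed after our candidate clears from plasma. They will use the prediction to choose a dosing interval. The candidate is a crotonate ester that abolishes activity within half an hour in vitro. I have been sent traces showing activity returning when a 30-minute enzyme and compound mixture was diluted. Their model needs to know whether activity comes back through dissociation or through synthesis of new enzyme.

That choice depends on reversibility, which these traces cannot establish. A weak Michael acceptor may let go after minutes of contact yet become permanently bound over hours of exposure. Before sending an off-rate, I need 100-fold dilutions following 1-hour and 12-hour preincubations, with final rates normalised to vehicle samples of matching age. If substantial recovery persists unchanged, dissociation is defensible over that span. If it fades towards zero, the model provisionally needs slow inactivation and resynthesis. Twelve hours may not suit cathepsin S, so I will check stability and sample later if necessary.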